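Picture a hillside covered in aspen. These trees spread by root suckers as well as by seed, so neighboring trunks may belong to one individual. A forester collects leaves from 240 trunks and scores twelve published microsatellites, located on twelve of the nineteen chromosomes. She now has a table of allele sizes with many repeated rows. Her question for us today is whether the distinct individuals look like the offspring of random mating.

Look first at where the markers sit, because the whole test assumes that they can be inherited independently. That assumption sometimes fails in panels developed without a genome. In the needle fungus *Lecanosticta acicola*, MD1 contains MD11 and MD6 overlaps MD10, so ten names describe eight loci at most. Pairs like those mimic clonality, and you would keep one member of each before doing anything else.

Our forester has twelve markers on twelve chromosomes. They assort independently, and dropping any would only waste information. She can use the ordinary procedure with her entire table.

She starts by giving every trunk a multilocus genotype. Next she draws a genotype accumulation curve, which shows how many genotypes she can distinguish as markers are added. If it levels off, she has reasonable grounds to treat matching trunks as one individual. She then makes a second table with a single row per genotype. We call that clone correction, and it stops one sprawling tree from being counted dozens of times.

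Now she calculates the standardized index of association. At each locus, she takes the genetic distance between every two samples. Then r̄d = Σcov(j,k) / Σ√(var(j) × var(k)), where the variances and covariances describe those distances and the sums cover all pairs of loci j and k. Under random mating, resemblance at one locus tells you almost nothing about another, so the value should be near zero.

In poppr, she runs `ia` with 999 permutations on each table. She reports both, but the corrected table answers her question. If that test is not significant, her individuals are compatible with random mating. If it is significant, she should consider mixed lineages or recent admixture, and test within lineages where numbers permit. Twelve markers can miss admixture, so any claim about ancestry is best checked with genome-wide SNPs.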